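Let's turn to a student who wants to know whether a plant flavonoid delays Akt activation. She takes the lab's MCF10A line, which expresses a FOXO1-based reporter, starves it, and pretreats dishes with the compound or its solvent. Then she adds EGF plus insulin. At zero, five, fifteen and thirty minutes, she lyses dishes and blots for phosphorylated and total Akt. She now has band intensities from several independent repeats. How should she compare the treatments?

Some of you will be uneasy about those early times, so let's recall when that worry applies. If you stimulate these starved cells and watch the FOXO1 reporter leave the nucleus, part of the movement during roughly the first hour is independent of Akt. You would see a passing rise even with Akt blocked, and you would use inhibitors to find a later period to score.

But what did she actually measure? She measured phosphorylation of Akt itself, on a blot. The reporter's location never enters her numbers. Her early samples are usable, and because Akt responds within minutes, they are just where she should look for a delay.

So she does the ordinary analysis. She confirms that the bands lie within the linear detection range, subtracts background, and divides phosphorylated Akt by total Akt in each lane. She scales those values to a common reference on each blot, plots them against time, and compares compound with solvent across her repeats. If the treated curve consistently rises later, she has evidence of delayed Akt phosphorylation.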